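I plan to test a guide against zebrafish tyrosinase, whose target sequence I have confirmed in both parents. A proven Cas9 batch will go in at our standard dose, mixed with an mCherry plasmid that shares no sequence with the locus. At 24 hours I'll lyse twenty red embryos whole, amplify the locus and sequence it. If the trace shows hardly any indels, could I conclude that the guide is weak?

A polymorphism under the guide would be most people's first thought, but your parental sequences dispose of that. More interesting is that you are taking total DNA from plasmid-injected embryos. When a measurement takes in many copies that never had a chance to change, a strong effect looks feeble. With a target on the plasmid, cytoplasmic copies probably escape editing and mask the nuclear indels, so one has to purify nuclei.

Those copies can only dilute the result if they are amplified, however, and your primers read a chromosomal gene that the plasmid lacks. Whole-embryo lysate is the right material for a genomic target. Keep your dose and lysis, and analyse the trace with TIDE against uninjected siblings. If good-quality reads show hardly any indels, call the guide weak under these conditions and try another.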